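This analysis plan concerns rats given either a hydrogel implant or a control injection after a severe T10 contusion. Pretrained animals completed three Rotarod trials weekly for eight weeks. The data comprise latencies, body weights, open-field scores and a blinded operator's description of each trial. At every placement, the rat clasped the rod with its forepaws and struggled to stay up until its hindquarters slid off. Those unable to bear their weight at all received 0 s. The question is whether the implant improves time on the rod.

Time on a rod reflects motor ability when the animal is trying to stay there. After thoracic injury, trained rats sometimes jump or let go without effort, and scoring those trials as zero mixes unwillingness with inability, adding variance and diluting group differences. Such data need a separate code for refusals. In this dataset, every placement produced grasping and effort. The zeros therefore represent inability, and the conventional analysis applies.

1. Check the entered latencies against the operator's sheets while group labels remain masked. Correct transcription errors only.
2. Retain all trials, including those scored 0 s. Removing zeros would discard the most impaired animals and exaggerate recovery.
3. Average the three trials to give one value per rat per week. The rat is the experimental unit, since it received the treatment.
4. Plot each animal's weekly values along with the group means, so that the spread and any clustering at zero are visible.
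5. Fit a mixed-effects model with treatment, week as a categorical factor, and their interaction as fixed effects, and a random intercept for each rat. This allows for repeated measurements of the same animal.
6. Take the difference between groups at week 8, with its 95% confidence interval, as the main Rotarod result. Earlier weeks describe the course of recovery.
7. Inspect the residuals. If the floor at zero makes the model a poor fit, obtain the week 8 interval by bootstrapping whole rats within each group, keeping all zeros.
8. Compare any late decline with body weight, because growth may make the task harder. Present the open-field scores alongside the latencies.
9. Report the number of rats analysed in each group, any losses and their reasons, and the scoring rule.

No trials need recoding, and the estimate will be interpreted directly as a difference in ability to stay on the rod.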